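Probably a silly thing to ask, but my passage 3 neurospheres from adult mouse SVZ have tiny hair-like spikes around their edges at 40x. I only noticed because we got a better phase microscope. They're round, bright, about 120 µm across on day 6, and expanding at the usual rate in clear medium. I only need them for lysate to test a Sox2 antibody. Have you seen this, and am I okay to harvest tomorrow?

Yes, go ahead and harvest tomorrow. Those spikes are almost certainly microspikes, the fine cell protrusions commonly seen on healthy neurospheres, and your new optics are simply resolving them. Round, bright spheres growing normally in clear medium are what you want, and at 120 µm they should have plenty of Sox2.

For the lysate:

- Collect the spheres at about 200 g for five minutes and wash twice in cold PBS to remove medium proteins. There is no need to dissociate them.
- Lyse in roughly 100 µl of RIPA with protease inhibitors per million cells, for 30 minutes on ice.
- Sonicate briefly, since Sox2 is nuclear and gentle lysis can leave some in the pellet. Clear at about 14,000 g for 10 to 15 minutes at 4°C.
- For a western, load around 20 µg on a 10 or 12% gel and look for a band at roughly 35 to 40 kDa.

If you can, run adult mouse liver or fibroblast lysate alongside as a negative control, which will make a band of the right size much more convincing.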